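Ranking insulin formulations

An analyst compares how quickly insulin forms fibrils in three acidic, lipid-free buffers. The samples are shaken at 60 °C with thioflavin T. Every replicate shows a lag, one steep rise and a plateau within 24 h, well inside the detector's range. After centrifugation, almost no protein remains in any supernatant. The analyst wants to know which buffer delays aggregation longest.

The ordinary half-time comparison is appropriate. For each well, subtract the matching blank and calculate (F − F₀)/(Fₚ − F₀), where F is the reading, F₀ the baseline and Fₚ the plateau. Interpolate the time at which this fraction reaches 0.5. Report the mean and spread for each buffer. The longest half-time identifies the greatest delay, provided the difference holds across independent preparations.

A first plateau deserves more suspicion when substantial aggregation could still lie ahead. With unshaken α-synuclein on DMPS vesicles, for example, slow variants can appear inactive or finished for 200–300 h and later become far brighter than wild type. Such comparisons require at least 400 h, spare detector range and parallel structural measurements.

Here, the depleted supernatants settle the matter. Every sample has already aggregated almost completely, as shown by a measurement independent of the dye. Any subsequent rearrangement of the fibrils would not alter when the insulin left solution, so additional weeks would not improve the answer. The analyst should use the existing curves and rank the buffers by half-time.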